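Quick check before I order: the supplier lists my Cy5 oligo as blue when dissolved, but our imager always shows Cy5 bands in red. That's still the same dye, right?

Yes, it's the same dye, so go ahead and order. Cy5 absorbs red light at around 650 nm, which makes the solution look blue, and it fluoresces in the far red at around 670 nm. The red on your imager is just the display colour that the software assigns to that channel.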